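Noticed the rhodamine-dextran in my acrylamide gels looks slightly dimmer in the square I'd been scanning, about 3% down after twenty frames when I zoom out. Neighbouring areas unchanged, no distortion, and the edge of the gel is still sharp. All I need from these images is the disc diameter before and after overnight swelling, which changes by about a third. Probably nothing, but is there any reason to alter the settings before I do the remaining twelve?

No, keep the settings and do the remaining twelve. A 3% drop confined to the scanned square is consistent with slight photobleaching. Your measurement depends on where the edge is, and with that still sharp, the dimming is negligible against a diameter change of a third.

The discs may look dimmer tomorrow anyway, because swelling dilutes the dextran and some may diffuse out. Locate the edge the same way each time, for example halfway between the gel and background intensities, and image them covered in buffer so they don't dry.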